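An ingredient added to support a process can alter it when present in great excess, because small effects grow with concentration. Iohexol, which renders thick tissue transparent by matching its refractive index, progressively dims fluorescein and related stains as more is added. The mechanism is unknown, and the remedy is to use less.

Pyridine, the customary solvent for certain phosphate couplings, offers a case with a known mechanism. It displaces the activated phosphorus group from reactive sugars and becomes attached in its place. Here the remedy is substitution with a less reactive solvent.

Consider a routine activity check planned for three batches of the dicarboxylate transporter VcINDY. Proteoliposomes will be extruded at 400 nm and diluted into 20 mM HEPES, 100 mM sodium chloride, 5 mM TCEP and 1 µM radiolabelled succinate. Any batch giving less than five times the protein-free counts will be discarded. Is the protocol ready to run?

The protocol includes a preservative at 5,000 times the substrate concentration, so even slight affinity for the protein could be decisive. TCEP corresponds to the clearing agent and the solvent, and transport is the process at risk. Its flexible arms carry three carboxylates, two of which can probably mimic succinate while the remainder projects into solution. Sound batches would fail the check.

The protocol therefore needs revision, because 5 mM TCEP leaves VcINDY with no detectable uptake. Both earlier remedies apply: lower TCEP to 0.5 mM or less, or replace it with 5 mM β-mercaptoethanol. Count any carryover from purification, and measure pH after all additions, as TCEP hydrochloride can acidify the buffer. Apply the acceptance threshold only once the revised buffer gives the same initial rate as a reductant-free control with matched sodium and potassium.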